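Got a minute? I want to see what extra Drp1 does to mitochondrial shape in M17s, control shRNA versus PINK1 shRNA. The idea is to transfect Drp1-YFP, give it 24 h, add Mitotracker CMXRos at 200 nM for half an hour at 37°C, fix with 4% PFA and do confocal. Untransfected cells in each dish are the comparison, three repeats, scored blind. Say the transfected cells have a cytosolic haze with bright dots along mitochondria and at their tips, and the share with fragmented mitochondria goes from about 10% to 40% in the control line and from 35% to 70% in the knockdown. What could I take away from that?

Drp1 is mostly cytosolic and assembles on mitochondria at division sites, often remaining at the new tips, so a haze with mitochondrial dots is the expected pattern. YFP can dimerise weakly and tags can alter Drp1 assembly, which raises the possibility of artificial clusters. To explain this result, though, aggregates would have to sit selectively along mitochondria and at their ends while fragmentation increased. Inactive aggregates would more likely be scattered, and interference with native Drp1 would elongate mitochondria. The tag may affect dot size or brightness, but is unlikely to overturn the reading.

Transfection stress could also cause some fragmentation. Untransfected neighbours share the reagent, dye and fixation, leaving mainly plasmid uptake and expression burden unmatched. In healthy, moderately expressing cells, those are unlikely to account for 30 to 35 percentage points, and a YFP-only dish would measure their contribution.

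The reasonable takeaway is that Drp1-YFP reaches mitochondria and that extra Drp1 promotes fragmentation in both lines. The PINK1 shRNA line starts more fragmented and remains responsive. Its rise of 35 points is similar to the control's 30, so the higher final value does not show greater sensitivity to Drp1. The numbers fit a shift towards fission in the knockdown line, while showing that its baseline fragmentation depends on Drp1 would take inhibition, for example with Drp1 K38A.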